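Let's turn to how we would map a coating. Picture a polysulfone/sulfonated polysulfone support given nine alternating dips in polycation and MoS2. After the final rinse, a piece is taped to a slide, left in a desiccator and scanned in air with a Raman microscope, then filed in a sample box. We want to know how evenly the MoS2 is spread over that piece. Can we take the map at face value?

We can read it in the usual way. You'll remember that these multilayers can partly peel off when they are put in water without ever having been dried, which matters when we soak a membrane for filtration. Follow this piece, though. It goes from its last rinse to a desiccator, a microscope and a box, and never meets water again. There is no immersion in which it could shed film. So we collect spectra across a grid, plot the MoS2 band intensity, and use its variation to describe how even the coating is.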